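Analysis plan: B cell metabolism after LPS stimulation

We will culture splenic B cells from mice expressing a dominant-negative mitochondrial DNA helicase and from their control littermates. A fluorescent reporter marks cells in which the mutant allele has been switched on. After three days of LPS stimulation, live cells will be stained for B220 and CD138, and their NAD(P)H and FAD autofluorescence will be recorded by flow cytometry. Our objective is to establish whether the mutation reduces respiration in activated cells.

Expected direction. We predict that activated mutants will have a higher redox ratio, FAD/(NAD(P)H+FAD), despite respiring less. Testing only for a decrease would wrongly carry the behavior of acute inhibitors over to a chronic defect. Mutant NAD(P)H should stay near resting values, falling short by up to roughly the full activation gain, with FAD similar or increased. Because support is limited and other groups' findings are inconsistent, we will test both directions and estimate the size from our own controls.

Comparisons. Each mouse will contribute resting and stimulated samples. Genotypes will be compared within matched B220/CD138 gates, and reporter-negative cells will provide a reference inside each mutant culture.

Acquisition. Samples will equilibrate for 45–60 minutes in glucose-free and glucose-containing media, which will be analyzed separately. Temperature will remain constant. We will excite at 355 nm and collect NAD(P)H at 450/50 and FAD at 560/40, after excluding interference from the stains and reporter. Ratios will be computed from medians and presented with both intensities.

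Primary outcome. We will measure the NAD(P)H change from baseline to plateau after oligomycin, titrated around 10 µM. An elevated ratio will suggest impairment only when this response is blunted relative to controls. An elevated ratio with a clear response will be considered compatible with active respiration.

Supporting outcomes. Separate starved aliquots will receive 10 mM glucose. Increasing NAD(P)H with a declining ratio will indicate glucose use, possibly greater in compensating mutants. Oligomycin-treated tubes will receive about 5 µM FCCP, which should reverse the control response, followed by rotenone and antimycin A at 1 µM each. Serial readings will allow for transient overshoot in mutants.

Confirmation. Our final conclusion will require oxygen consumption measurements on parallel cultures. We will not rank genotypes by ratio, and any claim about pool size, oxidation state, or NADH versus NADPH will await biochemical assays.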